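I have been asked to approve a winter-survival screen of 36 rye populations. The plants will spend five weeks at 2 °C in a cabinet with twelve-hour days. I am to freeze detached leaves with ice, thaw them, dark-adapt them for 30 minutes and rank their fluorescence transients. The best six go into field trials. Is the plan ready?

I notice that it treats the preparation as a mere preliminary, as though any hardened plant would do. But whatever living material has just been through stays with it during measurement. I remember that organoid slices left floating for days can fail to attach to glass that fresh slices grip, possibly because their cut surfaces heal.

My equivalent of the floating period is five weeks without a single frost. Every population gets the same treatment, but that could give me a repeatable ranking with little bearing on survival, and I would discard thirty populations on the strength of it.

The slices don't supply the remedy, which comes from wheat and triticale. Their leaves are better predictors after weeks of natural frost than when freshly hardened. I only suspect this of rye, so I will request outdoor plots and compare both preparations against whole-plant regrowth. I'll take ten undamaged field leaves per population in late winter, before new growth. Across populations, reaction-centre density, trapping and electron transport per cross-section should all run opposite to dissipation. If the field leaves fail that check, I'll resample later before discarding anything.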